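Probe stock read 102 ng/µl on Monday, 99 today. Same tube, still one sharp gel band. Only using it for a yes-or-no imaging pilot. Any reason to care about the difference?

No. A 3% difference is within normal measurement and pipetting variation, and the sharp band gives no hint of degradation. Call it 100 ng/µl and go ahead with the pilot.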